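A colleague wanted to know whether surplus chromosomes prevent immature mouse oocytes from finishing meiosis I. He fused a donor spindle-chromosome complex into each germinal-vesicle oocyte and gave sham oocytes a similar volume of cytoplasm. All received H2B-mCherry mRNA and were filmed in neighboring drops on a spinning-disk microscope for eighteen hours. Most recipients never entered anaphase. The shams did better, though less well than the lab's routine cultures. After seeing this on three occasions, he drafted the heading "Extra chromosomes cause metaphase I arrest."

The heading goes beyond the evidence, because every oocyte behind it was filmed. Neighboring drops receive the same exposure, but their occupants may not withstand it equally. If transfer makes oocytes more vulnerable to imaging, the recording could enlarge the defect or produce all of it, and would do so on all three occasions. Light damage to the extra labeled chromatin is one possible route, though it is untested. I recommend the following work.

1. Set the sham rate against the lab's incubator records. The shortfall already suggests stress from imaging or handling. Even normal shams would have left the question open.

2. Most importantly, divide both the recipients and the shams from each new batch between the microscope and the incubator. Keep mRNA injection, fusion, medium and timing the same.

3. At eighteen hours, count polar bodies in all four groups. Make chromosome spreads as well, since an oocyte can extrude a polar body without segregating its chromosomes.

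4. Find the sham-minus-recipient difference in the proportion dividing, once for filmed and once for unfilmed oocytes. Subtract the second from the first to estimate how much depends on imaging. For its approximate standard error, add p(1−p)/n across the four groups and take the square root, where p is the proportion dividing and n is the number scored. Check that the batches agree.

5. Credit the transfer with whatever deficit remains in the incubator. If none remains, and the confidence interval rules out a meaningful one, report an imaging-dependent failure. Unlit oocytes on the stage will then help distinguish light from chamber conditions. Lower the exposure or fix the chamber, and confirm recovery.

Meanwhile, he can write that fewer recipients entered anaphase during live imaging, possibly because they are more sensitive to it. His movies remain useful for describing segregation, although the dividing oocytes are a selected subset. Hosts at another stage would need their own check.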